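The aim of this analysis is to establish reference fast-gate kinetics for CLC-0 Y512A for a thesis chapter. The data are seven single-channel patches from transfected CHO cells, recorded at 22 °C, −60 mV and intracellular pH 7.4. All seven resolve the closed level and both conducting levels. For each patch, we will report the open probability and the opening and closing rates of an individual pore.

Zero-current events in Y512A include frequent slow-gate closures, some shorter than 200 ms and easily mistaken for fast closures. Removing only conspicuous gaps would leave the open probability and opening rate too low.

1. We will inspect slow closures at 5 Hz filtering and idealize a separate 100 Hz copy.
2. The initial straight part of the semilogarithmic cumulative zero-current dwell distribution will give τ₀.
3. Before calculating any kinetics, we will exclude all zero-current events beyond 5τ₀, about 50 ms, with their time and flanking transitions.
4. Retained times Tᵢ with i pores open and transition counts Nᵢⱼ will give Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂), opening rate α = (N₀₁ + N₁₂)/(2T₀ + T₁) and closing rate β = (N₂₁ + N₁₀)/(2T₂ + T₁), corrected for missed events where necessary.
5. We will verify binomial occupancies, τ₀ ≈ 1/(2α) and α ≈ N₁₂/T₁, and report the excluded time and sensitivity to cutoffs of 4τ₀ to 10τ₀.

The shortest slow closures escape any cutoff, so we will model inactivated states explicitly if verification fails.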